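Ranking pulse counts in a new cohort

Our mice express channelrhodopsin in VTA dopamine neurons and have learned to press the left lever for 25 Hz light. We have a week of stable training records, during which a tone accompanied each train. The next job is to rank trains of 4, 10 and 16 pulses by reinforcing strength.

1. Switch off the tone, since it can support pressing itself.
2. Withhold stimulation for 1 s after each train ends. With immediate re-arming, all three trains may drive top-speed pressing, whereas weak trains tend to fail across a gap.
3. Bracket that wait using 10-minute blocks at 0, 1, 3, 10 and 0 s, with one pulse count per session. Final recovery argues against fatigue.
4. Lengthen the wait slightly if everything stays near baseline, and shorten it if everything collapses. Labs disagree: 3 s can suppress mice, while rats can bridge 20 s.
5. Square-root transform counts from each block's last five minutes, when rates have settled, and test the within-mouse interaction of pulse count and wait.
6. Log unrewarded presses during trains and waits separately, because longer trains leave more time for pressing during stimulation.
7. Pilot 5–10 presses per reward too. Such ratios can distinguish frequencies in rats, but may not distinguish durations, and 15 can nearly abolish pressing in mice.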